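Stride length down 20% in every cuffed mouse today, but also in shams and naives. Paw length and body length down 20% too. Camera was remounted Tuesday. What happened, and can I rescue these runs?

The remount almost certainly changed the image scale while the software kept the old calibration. Bodies don't shrink 20%, so the camera is probably farther away or zoomed out. The runs should be recoverable.

1. Before touching the camera, record a ruler at paw level, along and across the walkway, at the centre and both ends. A true 100 mm reading as 80 mm confirms it.
2. Back up the files, then recalibrate and reanalyse if your software allows. Otherwise, multiply lengths and speeds by true length over measured length (1.25 for an exact 20% drop), and areas by its square (about 1.56). Use the ruler's factor, not one derived from the mice.
3. If the camera has moved again, get the factor from something fixed in both old and new videos, such as the walkway width. If scale varies across the image, the camera is tilted and needs a perspective correction.
4. Check that corrected body lengths and naive strides match earlier sessions, and apply the fix to everything recorded since Tuesday.

Timing and left to right ratios should be largely unaffected, but recheck any runs accepted or rejected on speed. Intensity won't rescale, and print area may stay slightly off, so compare those within the session or rerecord if they are your main cuff readouts. From now on, film a ruler at the start of every session.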